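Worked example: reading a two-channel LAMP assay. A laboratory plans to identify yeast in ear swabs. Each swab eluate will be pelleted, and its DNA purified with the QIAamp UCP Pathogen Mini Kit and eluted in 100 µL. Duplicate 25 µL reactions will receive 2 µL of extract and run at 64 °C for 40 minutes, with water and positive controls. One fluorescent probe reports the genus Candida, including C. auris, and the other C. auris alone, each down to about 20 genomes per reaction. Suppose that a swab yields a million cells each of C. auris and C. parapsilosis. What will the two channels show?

Start with what reaches the tube. You are using 2 µL of 100 µL, so a million cells of each species gives roughly 20,000 genomes of each at full recovery. The genus channel sees about 40,000 and the C. auris channel about 20,000, respectively 2,000 and 1,000 times their limits.

Tough yeast walls and swab material could reduce recovery or inhibit amplification, but you would need about a thousandfold loss to threaten either result. Even 1% recovery leaves 200 C. auris genomes, and pelleting and column purification remove most inhibitors. This matters for scanty specimens, but hardly at this load.

The two amplifications also share polymerase and nucleotides, so one could exhaust the mix before the other becomes visible. That is a real concern when one target greatly outnumbers the other. Here the genome ratio is only two to one, about one doubling, and even a severalfold difference in target copies per genome adds only a short lead. The C. auris reaction already works alongside genus amplification whenever C. auris is present, so I would expect at most a modest delay or lower plateau.

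You should see both channels turn positive in both duplicates, well within 40 minutes, with water remaining flat. Report C. auris detected. Because C. auris alone also lights both channels, this pattern neither reveals nor excludes C. parapsilosis, and demonstrating the mixture would need culture with identification or a separate species-specific assay.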